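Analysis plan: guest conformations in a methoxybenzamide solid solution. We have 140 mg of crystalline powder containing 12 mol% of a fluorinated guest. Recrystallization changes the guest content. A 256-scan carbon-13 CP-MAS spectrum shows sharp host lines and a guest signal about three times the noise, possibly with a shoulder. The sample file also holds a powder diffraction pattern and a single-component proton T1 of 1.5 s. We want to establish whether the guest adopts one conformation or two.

We will signal-average the powder as supplied. Weak guest peaks become impractical to measure when proton T1 reaches hundreds or thousands of seconds, because a day then allows so few scans. Dry ball-milling with about 1.6 mol% anhydrous copper(II) chloride can bring such a T1 down to around a second. Ours is already 1.5 s, so that treatment would risk changing the solid for little gain.

1. Set the recycle delay to 1.3 times T1, or about 2 s, after confirming that this respects the probe's duty limit.
2. Collect 25,600 scans in separately saved blocks, taking about 14 hours. A hundred times as many scans should improve signal-to-noise about tenfold under the same conditions.
3. Inspect the blocks for drift before adding them.
4. Fit the guest region with one line and then with two, comparing the residuals with the noise.

We will report two conformers only if the second component persists in both halves of the data and other guest carbons support it. Any population ratio will be checked at a second contact time.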